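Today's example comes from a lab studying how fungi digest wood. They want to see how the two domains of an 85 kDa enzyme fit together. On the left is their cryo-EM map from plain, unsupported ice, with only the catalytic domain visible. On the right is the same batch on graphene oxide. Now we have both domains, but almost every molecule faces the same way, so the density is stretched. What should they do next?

Most of you would tilt the graphene oxide grid. That costs signal, though, and the views may already be on disk. The left-hand map tells you only about the commonest particles. Whole enzymes, facing other ways, could be buried among them.

So learn the second domain's appearance from the graphene oxide averages. Then reload all the unsupported particles, rejects too. Here is the move to remember: throw out the big one-domain classes and rerun 2D classification with more classes. Keep adjusting and rerunning until nothing new and complete turns up. Save every sharp two-domain class, however small. Don't count on 3D classification, which may sort them less cleanly.

If those views fill your gaps, combine the intact sets, drop duplicates and refine. Confirm that resolution evens out and the second domain stays strong. If you're short of particles, collect more untilted.

This has little testing behind it, so count your own survivors. If they offer nothing new, then try a brief run at 30–35°. Tilting sometimes works well on proteins this small, but see the map improve before you commit.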